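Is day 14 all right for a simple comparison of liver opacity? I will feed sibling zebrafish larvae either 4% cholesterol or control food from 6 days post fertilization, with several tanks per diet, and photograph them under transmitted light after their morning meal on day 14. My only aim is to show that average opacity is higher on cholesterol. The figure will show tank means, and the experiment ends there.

Fix the exposure and white balance, and use those settings for every larva on both diets. Your result is a difference in brightness, so automatic camera adjustments could distort it. Outline each liver with the diet labels hidden, and divide its mean gray value by that of adjacent muscle. A lower ratio means a darker liver. Average the ratios within each tank, then compare the diets with tanks as your replicates.

Timing becomes a problem when someone needs nearly every cholesterol-fed larva to have a dark liver, for example to classify individuals as protected. They should stop feeding on day 13 and score after a 48-hour fast, since around a quarter to a third of these livers are still clear on day 14.

You are comparing group averages, and the diets already differ in fed larvae at that age. Expect some clear livers in the cholesterol tanks, and keep them in the means along with the rest. Photograph your larvae after the meal on day 14, as you planned.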